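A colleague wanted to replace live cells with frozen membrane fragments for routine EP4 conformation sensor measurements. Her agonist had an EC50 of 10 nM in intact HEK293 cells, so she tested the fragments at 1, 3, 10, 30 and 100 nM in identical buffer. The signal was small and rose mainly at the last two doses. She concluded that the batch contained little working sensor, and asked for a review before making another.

The batch may be fine, because this series could not establish its maximum. She assumed that an unamplified sensor in identical buffer would keep its EC50. However, prostanoid receptor affinity often falls when cells are fragmented, and she should have planned for 100 to 300 nM, or 10 to 30 times the cellular value. At a Hill slope of one, response = A/(A + EC50), so her highest concentration A would give only a quarter to a half of maximum.

She should retest the same batch at eight half-log concentrations from 3 nM to 10 µM, if solubility allows. That covers a 30-fold loss while still bracketing 10 nM. Since laboratories disagree about this effect, she should verify it by running intact cells alongside and confirming both plateaus before normalizing.

A saturating curve displaced to the right would show lost potency, and faster agonist washout would support lower affinity as the reason. If the response stays small, she should examine raw baselines and amplitudes, because extra agonist cannot fix every unresponsive preparation.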